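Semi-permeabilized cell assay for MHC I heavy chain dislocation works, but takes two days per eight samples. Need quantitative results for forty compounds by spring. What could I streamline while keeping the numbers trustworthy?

I'd screen all forty at one concentration in a trimmed assay and save the full protocol for the best five to eight. At your current pace, even one pass is ten working days before controls and repeats.

Make one large batch of cytosol and ATP-regenerating mix, and freeze single-use aliquots. Permeabilize one fresh pool of cells per run and dispense it into strips or a plate containing the compounds. Replace the time course with one point in the linear range, so partial inhibition still shows.

The biggest saving is usually the readout. If deglycosylated heavy chain is clear with proteasome inhibitor present, skip fractionation and measure it as a fraction of total heavy chain. Try a fluorescent HC10 blot in place of labelling and immunoprecipitation, provided the starting deglycosylated signal is low. If you need the radiolabel, do the immunoprecipitations in parallel on magnetic beads.

First check that the short and full versions agree on a CB-5083 dilution series. Then screen at around 10 µM on three separate days, with matched DMSO, time zero and CB-5083 on every gel. At 24 samples per run, that is about six runs.

Confirm hits by dose response and fractionation, since an N-glycanase inhibitor would also remove the band. A fluorescent reporter line is worth building only if many more compounds will follow.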